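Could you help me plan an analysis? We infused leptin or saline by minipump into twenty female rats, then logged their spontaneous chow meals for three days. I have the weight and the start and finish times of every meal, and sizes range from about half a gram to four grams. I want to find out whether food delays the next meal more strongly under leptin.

Model each wait against estimated gut contents. Dividing by meal weight overlooks earlier meals and mistakes baseline waiting for an effect of food.

First, set contents G to zero after a long break. At each meal's end, update G to grams eaten + max(0, √G − k × preceding break/2)². Select a shared k by predicting held-out saline intervals.

Then fit `wait ~ G * treatment + (1 | rat)` separately for day and night. Compare slopes, which give extra minutes per gram, and predicted waits at equal G. Persistently slower emptying could mimic greater sensitivity, so distinguishing them requires emptying measurements.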